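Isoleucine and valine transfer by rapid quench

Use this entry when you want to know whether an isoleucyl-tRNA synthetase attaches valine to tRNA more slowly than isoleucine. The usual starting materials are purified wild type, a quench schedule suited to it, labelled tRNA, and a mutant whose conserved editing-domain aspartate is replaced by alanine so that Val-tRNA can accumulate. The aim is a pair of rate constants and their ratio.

Valine will be measured on an altered protein, and the alteration can affect synthesis. It lowers steady-state Ile-tRNA production by a factor of three to four in the yeast cytosolic enzyme, a eukaryote-like bacterial enzyme and, according to reports, the E. coli enzyme. Transfer is also roughly 3.5 times slower in the eukaryote-like case, although it is described as normal in E. coli. With a new orthologue, leave room for either outcome.

1. **Allocate mutant protein for both amino acids.** This matters most, since a wild-type isoleucine reference would let a mutational slowdown pass for discrimination against valine.

2. **Form the adenylate in advance.** Hold 20–30 μM enzyme at 30 °C for 5 min with 8 mM ATP, 0.008 units/μl inorganic pyrophosphatase and 5 mM isoleucine. This takes activation out of the timed reaction.

3. **Time isoleucine transfer by wild type and mutant together.** Use limiting labelled tRNA from one batch, so that tRNA quality cannot explain a difference. Fit product to A(1 − exp(−kt)), with amplitude A and rate constant k. A steady-state assay cannot replace this, as wild-type cycling is limited elsewhere.

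4. **Rerun the mutant at twice the concentration.** Go higher if k increases, because an unsaturated reaction understates the rate.

5. **Set the schedule.** If the proteins match, keep the existing times, and titrate active sites before explaining any turnover deficit, which could reflect inactive enzyme. If the mutant stays slower, lengthen the course to avoid stopping short of the plateau. Multiplying each time by k(wild type)/k(mutant) is a sensible first attempt.

6. **Run the mutant with 16 mM valine in place of isoleucine.** Hold everything else constant so that only the substrate differs. The yeast and eukaryote-like bacterial mutants each transfer the two at comparable speeds.

7. **Calculate k(Ile)/k(Val) from the mutant curves.** Since wild-type specificity follows only indirectly, record the result under the mutant's name.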